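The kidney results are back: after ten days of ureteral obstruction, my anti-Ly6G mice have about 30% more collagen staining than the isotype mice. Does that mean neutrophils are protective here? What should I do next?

Possibly, but first check that the mice were still depleted. With rat anti-Ly6G alone, neutrophils often rebound within a week, so the extra collagen could reflect returning immature cells as well as early neutrophil loss. Monocytes can also rise, particularly with the mouse IgG2a version, and could add fibrosis themselves, though that needs checking in your model.

Start with the tissue you have. Stain both groups for S100A9 or myeloperoxidase, checking nuclear shape because some monocytes stain too. Don't rely on Ly6G staining, which the injected antibody masks. Plentiful neutrophils would undermine the simple protective interpretation, while low numbers would support depletion at that endpoint.

Next, confirm the fibrosis, since 30% can fall within this model's variability. Quantify picrosirius red blind, excluding capsule and large vessels, with one value per mouse. Back it up with hydroxyproline or collagen I protein, because tubular loss can inflate the stained fraction.

If it holds, repeat with roughly eight to ten mice per group, plus a few harvested on day 3. For more durable depletion, pilot 25 micrograms of rat anti-Ly6G daily plus 50 micrograms of anti-rat kappa (MAR 18.5) on alternate days, intraperitoneally, starting two days before surgery. Count blood neutrophils on days 0, 3, 7 and 10 as CD11b-positive, Ly6C-intermediate cells lacking CD115 and Siglec-F. Also count monocytes per microliter of blood (CD115-positive) and per kidney (Ly6C-high), since losing neutrophils inflates percentages. If they exceed control levels, try another regimen and recheck both populations. More fibrosis with verified depletion and stable monocytes would support protection, especially if a genetic neutropenia model agrees. For now, report that anti-Ly6G treatment was associated with more collagen staining.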